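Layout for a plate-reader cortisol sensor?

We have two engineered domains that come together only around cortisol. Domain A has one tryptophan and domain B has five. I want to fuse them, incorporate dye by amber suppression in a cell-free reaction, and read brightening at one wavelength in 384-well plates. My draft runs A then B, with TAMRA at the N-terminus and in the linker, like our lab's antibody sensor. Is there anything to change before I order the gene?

Best answer: Put B first and keep only the N-terminal dye.

Your signal comes from tryptophans quenching the dye until binding relieves that quenching. This needs close contact, so the richer domain belongs beside the dye. Double labelling helps some antibody sensors, but extra quenching is useful only if binding releases it. Your two dyes may quench each other with or without cortisol, shrinking the response. A second amber codon also costs yield.

1. If you have a structure, check that B's tryptophans are accessible.
2. Build a short N-terminal tag with one amber codon, about eight flexible residues, B, about fifteen flexible residues, A, and a C-terminal tag. Purify through that last tag to remove truncated products.
3. Try ATTO520 first. If you can afford it, compare other dyes and both domain orders.
4. Measure fluorescence without cortisol (F0) and at saturation (Fsat), alongside a solvent control. Start with 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C, checking that your reader detects it and that the signal has settled.
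5. Read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) is the fraction of quenching released.
6. If the ceiling is near one, change the dye or its position. If it is high but little is released, work on release instead of adding quenchers.
7. Titrate cortisol and fit a four-parameter logistic curve to confirm saturable binding.

Plan for a modest signal, perhaps 1.5-fold or less, and never quote the ceiling as your expected response. These rules rest on one other domain pair in buffer, and the mechanisms are inferred, so let Fsat/F0 decide among your own variants.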